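It is easy to assume that stem-cell cultures bearing both pancreatic progenitor markers will go on to make insulin cells. Yet without an inhibitor of the developmental signal BMP, such cultures can yield very few. The marked cells may also express intestinal genes, possibly because their patterning has shifted.

In the freshwater animal Hydra, gadolinium multiplies the cups with which cells swallow fluid, without detectably adding dye-filled vesicles. The cups may stall, or the dye may fail to light up. In both cases, counting an intermediate exaggerates the harvest.

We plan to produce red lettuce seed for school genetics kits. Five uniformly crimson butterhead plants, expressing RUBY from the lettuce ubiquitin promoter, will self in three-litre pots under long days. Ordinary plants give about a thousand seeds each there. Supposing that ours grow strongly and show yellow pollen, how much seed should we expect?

This forecast also rests on a stage short of the product, and will miss whatever fails afterwards.

| System | Encouraging sign | Outcome needed |
|---|---|---|
| Stem cells | Identity markers | Insulin cells |
| Hydra | Cups | Filled vesicles |
| Lettuce | Vigour, yellow pollen | Filled seed |

The rows share a logic, but no known mechanism. They suggest that five thousand seeds is optimistic, without saying by how much.

What you must learn separately is that such deep red lettuce sets about 0–50 selfed seeds per plant, apparently through male sterility. Expect roughly 250 at best, with some plants giving none. For kits, prefer the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. To use the crimson plants, apply wild-type pollen from their first flowers, and plan on tens of offspring each.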